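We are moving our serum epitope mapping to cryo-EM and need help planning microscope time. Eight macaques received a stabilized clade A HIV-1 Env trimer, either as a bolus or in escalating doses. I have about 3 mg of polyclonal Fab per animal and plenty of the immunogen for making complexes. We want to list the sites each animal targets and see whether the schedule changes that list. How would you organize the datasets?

Budget two datasets per macaque, one on the immunogen and one on a related trimer the animals never received. Higher resolution cannot recover an antibody that is barely represented on your particles. A heterologous trimer can reveal such responses, particularly on conserved gp41, perhaps because dominant strain-specific Fabs no longer bind.

1. Choose a stable, native-like second clade A trimer that conserves your sites of interest and binds the sera in ELISA.
2. Incubate each animal's Fab separately with each trimer overnight, then purify by size exclusion. Screen by negative stain using 15 µg trimer and 0.5–1 mg Fab. Digest more IgG before scaling up for cryo-EM.
3. Collect similar particle numbers across schedules, and record epitopes and trimer disassembly.
4. Combine each macaque's two lists into its minimum repertoire. The immunogen remains necessary because the other probe can lose apex responses.
5. Compare schedules on each probe and on the combined lists.

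Support for this is limited and comes from negative stain, so repeat a matched complex to gauge sampling variation. Describe empty sites as "not detected with these probes."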